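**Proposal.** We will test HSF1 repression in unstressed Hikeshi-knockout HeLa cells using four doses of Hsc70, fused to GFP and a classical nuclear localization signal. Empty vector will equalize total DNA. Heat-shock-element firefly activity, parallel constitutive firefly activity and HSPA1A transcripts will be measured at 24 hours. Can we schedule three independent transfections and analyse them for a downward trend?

**Review.** Unequal DNA load is the usual objection to a dose series, but the empty vector answers it.

I also considered whether the protein can reach its target, since an effector shut out of the relevant compartment appears ineffective at any replicate number. Ordinary Hsc70 has that trouble in this knockout. Even when overexpressed, it stays largely cytoplasmic and raises luminescence, perhaps by stabilizing luciferase. That would reverse the trend you propose to test.

However, this requires a chaperone that relies on Hikeshi for entry. Yours carries a classical localization signal and travels by importin-α/β, so it has the access to HSF1 that overexpression alone cannot provide. Schedule the three transfections as proposed, treating each as one replicate. Fit the normalized signal against dose, and report repression if light and HSPA1A fall together.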